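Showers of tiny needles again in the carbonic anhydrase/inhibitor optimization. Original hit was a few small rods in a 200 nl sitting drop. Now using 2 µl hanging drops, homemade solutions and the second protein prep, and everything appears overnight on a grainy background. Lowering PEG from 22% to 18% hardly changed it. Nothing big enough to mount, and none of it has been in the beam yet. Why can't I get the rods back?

You're most likely nucleating far too fast, and with three things changed since the hit, I'd suspect the new protein prep first.

1. The second prep may contain aggregates or be more concentrated, which fits the grainy background and weak response to PEG. Check its concentration and buffer, spin it hard for ten minutes, and try half and three quarters strength. Repeat gel filtration if needed.
2. Your solutions may differ from the screen, especially in pH or PEG source. Measure the final pH of both, since screen recipes usually quote the buffer stock's pH.
3. Larger hanging drops mix and equilibrate differently. Return to sitting drops and try protein to reservoir ratios of 1:2, 1:1 and 2:1.

One small plate should separate these. Cross both preps, if you have any of the first left, with commercial and homemade solutions in the original 200 nl format. Rods everywhere would implicate the scale-up. Match the original inhibitor and DMSO concentrations, and include a drop with inhibitor but no protein, since the needles could be compound or salt. You can also shoot a clump, where strong spots only at high resolution indicate small molecules.

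The best route to mountable rods is probably seeding. Crush the original rods, or confirmed protein needles, in 50 µl of reservoir, dilute 1:100 to 1:10,000, and seed drops at 12 to 16% PEG with half the protein.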